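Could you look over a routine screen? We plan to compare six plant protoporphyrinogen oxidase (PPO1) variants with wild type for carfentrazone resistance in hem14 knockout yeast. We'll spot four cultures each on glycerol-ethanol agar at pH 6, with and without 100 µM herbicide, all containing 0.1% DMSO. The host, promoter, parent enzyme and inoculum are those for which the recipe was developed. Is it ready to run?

Solvent toxicity is the usual worry, but your control plates carry the same DMSO.

I did pause at the inherited recipe. A fixed setting can make a compound look feeble if that compound works best somewhere else. Saflufenacil, for instance, inhibits yeast less at pH 6 than at pH 3, so on your medium it could let sensitive strains grow and pass for resistant.

That requires a mismatch between compound and conditions, though. Your only herbicide is carfentrazone, and 100 µM at pH 6 is where it suppresses wild type in this very system. Pour the plates as planned, using 1 mL of 100 mM stock per liter. Score each strain against its herbicide-free plate, and compare the variants with wild type.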